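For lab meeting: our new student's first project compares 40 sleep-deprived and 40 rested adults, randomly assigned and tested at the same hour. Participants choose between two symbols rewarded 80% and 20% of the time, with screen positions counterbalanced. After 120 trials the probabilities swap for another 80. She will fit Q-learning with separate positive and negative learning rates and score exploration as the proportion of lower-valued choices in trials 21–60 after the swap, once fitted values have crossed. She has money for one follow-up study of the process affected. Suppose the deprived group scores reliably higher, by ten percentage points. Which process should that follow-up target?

The score is labelled exploration, so the obvious follow-up would target exploration. I first need to work out what else produces a lower-valued choice in that window. Randomisation handles baseline differences, the common testing hour handles time of day, and counterbalancing stops a side preference from favouring one symbol. I can take the group difference as a real effect of deprivation.

Slower learning could keep people on the old winner. Waiting until fitted values cross helps with that, provided the model is right. But the swap does something besides changing values: it makes the lower-valued symbol the one that most participants have spent 120 trials choosing. Someone who keeps choosing it from habit is scored as exploring. Separate learning rates do not remove this problem, because the model has no term for repetition independent of reward. It can absorb perseveration into a low negative learning rate or into choice noise, distorting the crossing point too.

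Attentional lapses, a well-established effect of sleep loss, also raise the score. Random responding picks the lower-valued symbol half the time, so from an illustrative baseline of 15%, lapsing on just under 30% of trials would supply the whole ten points. That is a lot, but a smaller rate could contribute alongside habit.

Her existing data can help separate these accounts. Perseveration predicts an excess specific to the reversal, with runs on the old winner despite losses. Lapses or general exploration predict extra departures from the better symbol late in the first block as well, although choices alone will barely distinguish those two.

The risk of funding a study of the wrong process is too high to choose from this score. I would have her hold the money and reanalyse, comparing late pre-swap choices and refitting with choice-history and lapse terms. A reversal-specific excess captured by choice history would direct the follow-up to perseveration, while an excess in both phases would direct it to separating lapses from exploration. The ten points alone identify neither.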